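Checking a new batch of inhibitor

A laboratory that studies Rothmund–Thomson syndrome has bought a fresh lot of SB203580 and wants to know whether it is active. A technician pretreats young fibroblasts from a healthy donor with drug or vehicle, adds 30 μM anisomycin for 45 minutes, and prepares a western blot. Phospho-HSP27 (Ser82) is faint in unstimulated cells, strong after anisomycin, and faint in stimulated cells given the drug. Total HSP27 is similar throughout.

The cells on this blot come from a healthy donor, and their signal was induced by a brief stimulus. Anisomycin activates p38, which activates MK2, which phosphorylates HSP27. A drug that prevents the induced rise is behaving as a p38 inhibitor should, so the ordinary reading is correct.

Difficulty arises when phospho-HSP27 fails to fall even though p38 is blocked, presumably because another kinase maintains it. Limited evidence shows that this can happen in Rothmund–Thomson fibroblasts grown continuously in the drug. Inhibition must then be judged by loss of the upper, activated band on a total MK2 blot. Here there is no persistent signal to explain, and that additional blot is unnecessary.

The technician should therefore finish in the usual way. Using unsaturated exposures, divide phosphorylated by total HSP27 in each lane, and compare the stimulated drug sample with the stimulated vehicle sample, taking unstimulated cells as the baseline. A ratio held near baseline supports recording the lot as active at the tested concentration and releasing it for use.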